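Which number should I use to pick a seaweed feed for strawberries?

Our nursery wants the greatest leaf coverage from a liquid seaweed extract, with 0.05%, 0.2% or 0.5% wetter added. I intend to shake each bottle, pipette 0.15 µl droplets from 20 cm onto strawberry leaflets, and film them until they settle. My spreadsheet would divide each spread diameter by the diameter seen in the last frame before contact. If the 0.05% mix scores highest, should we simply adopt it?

Best answer: Adopting it on that score could leave you with the mix that covers least. Shaken wetter solutions can carry bubbles, and a droplet swollen with air gives you a bigger number to divide by. In glyphosate pipetted onto hairy Ageratum conyzoides, tripling organosilicone from 0.25% lowers your ratio while increasing wetted area, with bubbles the chief suspect. Whether seaweed feed on strawberry follows suit is unsettled, so look before ranking.

Record about 20 droplets apiece of the 0.05% and 0.5% mixes. Search the airborne frames for bubbles and compare diameters with (6V/π)^(1/3), which is 0.660 mm for your liquid volume V. If the size is off with no air visible, recheck the scale and weigh a batch.

Bubbly droplets can also pop across a wide patch, so start by trying gentler dispensing or leaving them out, with volume confirmed by weighing. Keep them if your nursery sprayer makes them too, and quote area per microlitre. Then photograph settled patches at matching volume, height and delay, and adopt the mix that wets the most leaf.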